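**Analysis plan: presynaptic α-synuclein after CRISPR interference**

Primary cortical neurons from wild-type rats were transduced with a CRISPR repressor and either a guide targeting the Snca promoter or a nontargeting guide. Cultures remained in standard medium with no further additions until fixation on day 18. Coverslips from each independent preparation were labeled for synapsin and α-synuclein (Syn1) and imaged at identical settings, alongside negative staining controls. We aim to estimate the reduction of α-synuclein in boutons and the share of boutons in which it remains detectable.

**Choice of readout.** Syn1 intensity will serve as our measure of protein abundance. Confirmation with a C-terminal antibody is needed when α-synuclein is assembling into aggregates, which may bury the Syn1 site at residues 91–99 and imitate depletion. These wild-type cultures received no seeds, and the only manipulation represses transcription. We therefore have no reason to expect a buried site and will use the existing images.

**Measurement.** Boutons will be detected from synapsin alone, so that their inclusion does not depend on α-synuclein content. We will record background-corrected Syn1 intensity in each bouton, along with bouton density. Values will be averaged by condition within each preparation, and preparations will be the replicates.

**Outcomes.** The primary outcome is percent reduction, defined as 100 × (1 − Snca guide mean / nontargeting mean). The secondary outcome is the fraction of boutons above a threshold derived from the negative controls and shared by both conditions. We will repeat that count at nearby thresholds. A lower signal will be interpreted as less presynaptic α-synuclein.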